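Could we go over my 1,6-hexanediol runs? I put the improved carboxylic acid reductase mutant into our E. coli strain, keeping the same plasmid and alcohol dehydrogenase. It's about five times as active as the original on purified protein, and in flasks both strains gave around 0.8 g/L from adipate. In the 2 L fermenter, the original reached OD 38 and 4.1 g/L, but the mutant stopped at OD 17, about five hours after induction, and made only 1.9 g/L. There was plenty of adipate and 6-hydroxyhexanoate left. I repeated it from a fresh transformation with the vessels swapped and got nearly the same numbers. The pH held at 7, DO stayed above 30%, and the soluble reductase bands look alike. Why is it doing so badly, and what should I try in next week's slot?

My best bet is that the faster reductase now outruns your alcohol dehydrogenase, so toxic aldehyde accumulates. Fermenter conditions can sustain a flux that flasks never reach. The leftover acids fit too, since aldehyde can damage cells and enzymes or be oxidized back to acid. Next most likely is a drain on NADPH and ATP, which would also slow aldehyde removal. The repeat and matching bands argue against equipment or expression problems.

1. Before the slot, assay retained supernatants for aldehydes using DNPH derivatization and HPLC. Higher levels with the mutant would support toxicity, although a negative is inconclusive because aldehydes react away.
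2. Run the mutant in both vessels with roughly a fifth of the reductase expression. A weaker ribosome binding site is best if the enzymes share a promoter. Otherwise, titrate the inducer in flasks first.
3. In one vessel, also add dehydrogenase capacity, such as Ahr or YahK on a compatible plasmid. Further improvement points to aldehyde. If cloning won't fit, induce that vessel without adipate, then feed it slowly from about OD 30 to cap the flux.
4. Sample hourly after induction, derivatizing immediately, and check glucose and acetate, since stalled cultures are easily overfed.

If growth stalls with little aldehyde, suspect cofactor drain and slow the adipate supply while maintaining glucose. Ahr and YahK also consume NADPH, so consider an NADH-dependent alternative. Keep the original for production until the rebalanced mutant beats 4.1 g/L. A variant slower than the original that maintains flask titer might do better still, so test one later if available.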